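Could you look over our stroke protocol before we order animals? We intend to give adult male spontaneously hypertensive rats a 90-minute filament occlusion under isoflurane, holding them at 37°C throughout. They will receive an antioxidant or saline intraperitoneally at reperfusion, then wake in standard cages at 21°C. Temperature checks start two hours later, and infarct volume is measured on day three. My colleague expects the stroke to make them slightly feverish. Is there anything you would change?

Change the recovery arrangements. Despite warming during surgery, rats can drop 2–3°C within about an hour of waking in a room like yours, saline controls included. That dip is known in rats without stroke. Whether stroke alters it isn't established, so don't rely on fever to cancel it. Cooling protects the brain and could distort your infarct comparison, while your two-hour check could miss the worst of it. Give each rat its own cage, set half over a 37°C mat for six hours, and read core temperature at waking and at 20, 45, 60, 90 and 120 minutes.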